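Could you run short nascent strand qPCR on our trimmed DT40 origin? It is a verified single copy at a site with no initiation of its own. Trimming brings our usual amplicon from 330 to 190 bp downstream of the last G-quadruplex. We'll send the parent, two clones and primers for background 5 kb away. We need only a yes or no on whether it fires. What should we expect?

Extra copies would be the usual concern, but you have excluded them.

Your amplicon does sample a new position, and swapping what is sampled can fake a change, as when a shifting mix of bacterial species in ancient plaque resembles evolution within one. Moving nearer the motifs can roughly double an origin's signal, which would matter if you were ranking strengths.

You are only asking whether it fires, however, and proximity can raise the reading only if there is a peak to climb. Expect enrichment over background if it works, possibly above the parent's, and roughly background if it is silent. We'll use your usual pair.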